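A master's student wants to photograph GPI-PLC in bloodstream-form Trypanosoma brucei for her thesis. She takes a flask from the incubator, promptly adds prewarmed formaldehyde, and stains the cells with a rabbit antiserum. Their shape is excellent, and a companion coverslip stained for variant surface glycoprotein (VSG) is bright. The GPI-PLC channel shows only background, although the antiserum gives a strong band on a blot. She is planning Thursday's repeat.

**1. Why might the channel be dark when the control worked?**

The likeliest cause is the warm fixation. Mobile VSG molecules are thought to become cross-linked above shorter proteins, shutting antibodies out. VSG itself remains reachable, so its brightness says nothing about access to anything underneath.

**2. Should she add Triton X-100 on Thursday?**

That alone will not help. Detergent extracts lipids and leaves a cross-linked protein layer standing. She has to keep the layer from closing in the first place.

**3. What should she do, and what should she see?**

Above all, her cells must already be cold when the formaldehyde arrives. She should mix the culture with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose, spin at 4°C, and wash once more. After resuspending in cold buffer, she adds an equal volume of ice-cold 6% paraformaldehyde and leaves the tube at 0°C for 10 minutes. Washing, blocking and staining should then reveal a patchy line along the flagellum, which a null mutant should lack.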